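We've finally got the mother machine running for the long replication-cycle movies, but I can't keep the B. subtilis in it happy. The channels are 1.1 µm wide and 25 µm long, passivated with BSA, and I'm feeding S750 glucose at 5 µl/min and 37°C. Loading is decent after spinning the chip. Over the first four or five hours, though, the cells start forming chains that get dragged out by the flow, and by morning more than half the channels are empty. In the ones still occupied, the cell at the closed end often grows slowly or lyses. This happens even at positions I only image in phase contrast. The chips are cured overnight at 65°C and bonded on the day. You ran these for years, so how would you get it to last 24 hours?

I suspect two problems: chaining is emptying the channels, while poor feeding or PDMS leachates are harming the mothers. Your phase-only positions make phototoxicity unlikely. I'd tackle them in this order.

1. Reduce the chaining. Cells with SigD off make too little of the autolysins that separate daughters, and 168 and PY79 are prone to this because swrA is defective. Restore swrA or try inducible lytF, and delete hag so the cells can't swim out. Check that growth and replication timing are unchanged.
2. Improve supply to the closed end. A snug 25 µm channel packed with cells restricts diffusion, and B. subtilis lyses readily when starved of carbon or oxygen. Use fresh medium with any required supplements, including about 50 µg/ml tryptophan for trpC2 strains, and keep the PDMS exposed to air. The lasting fix is a design with shallow feeding layers alongside the channels.
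3. Extract the chips, since even an overnight cure leaves uncrosslinked material. In a fume hood, soak them in pentane for about two hours, then acetone twice for two hours each, and dry overnight before bonding. Flush with medium before loading.
4. Keep the flow steady. Start around 2 µl/min once the main trench is clear to reduce drag on protruding chains, but go back up if growth slows. Prewarm the medium and add about 0.1 mg/ml BSA to limit sticking, as clumps and bubbles cause surges.

To separate these, run extracted and untreated chips side by side, and measure elongation rate against channel position over the first six hours. Slowing only towards the closed end suggests supply, while rescue by extraction implicates the PDMS. Chains that elongate normally point to the strain. Load from a culture kept exponential in the same medium, and spin as gently as you can.

If losses persist, order a master with 50 to 75 µm channels and side feeding, which retains chains much better. Meanwhile, image extra positions to allow for attrition.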